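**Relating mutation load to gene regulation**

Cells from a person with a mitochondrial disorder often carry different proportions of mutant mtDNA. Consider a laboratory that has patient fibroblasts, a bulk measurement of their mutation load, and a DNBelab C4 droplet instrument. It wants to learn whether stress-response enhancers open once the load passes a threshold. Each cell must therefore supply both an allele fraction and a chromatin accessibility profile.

Sparse mitochondrial coverage makes allele fractions noisy and blurs any threshold, so begin with the fixative. Hold whole cells in 1 mL of precooled absolute methanol on ice for 10 minutes, then wash, permeabilize and tagment. Formaldehyde, customary on 10x, transfers poorly to C4, perhaps because its crosslinks hinder amplification inside droplets. Methanol typically lifts the mitochondrial share from below a fifth to half or more, and also improves transcription start site enrichment. Support covers few cell types, so verify both measures in a small fibroblast run.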